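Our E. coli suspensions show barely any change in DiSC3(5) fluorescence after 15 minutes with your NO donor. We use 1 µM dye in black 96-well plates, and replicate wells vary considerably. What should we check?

My first suspect is poor dye entry, because the E. coli outer membrane largely excludes DiSC3(5). Watch the signal during loading, then add polymyxin B at about 10 µg/mL. You should see gradual quenching followed by a clear rise. If you don't, fix the assay before judging the donor.

1. Check loading first. Try log-phase cells at OD600 0.2 to 0.3 in buffer with glucose, and wait for a stable baseline (about 620 nm excitation, 670 nm emission). If quenching is weak, titrate in polymyxin B nonapeptide or EDTA.
2. Dye adsorption and settling probably explain the scatter. Add 0.5 mg/mL BSA, keep DMSO at 1%, and shake between reads, which also limits oxygen depletion. Normalize each well to its own baseline.
3. A 15-minute endpoint can miss a brief response or precede a slow one, so read every minute for an hour. For a NONOate, use fresh stock in cold 10 mM NaOH and check its half-life.
4. Test donor and vehicle with dye but no cells, since loss of dye fluorescence could mask a rise.

If polymyxin works and the donor still does nothing, the result may be real, as E. coli can maintain potential by hydrolyzing ATP when respiration is inhibited. Oxygen consumption is then the better test of donor activity. Cells from rich broth may retain more potential under NO, so if yours grew in LB, try the same dose on cells grown in minimal medium with 0.4% glucose, with untreated and polymyxin references for each medium.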